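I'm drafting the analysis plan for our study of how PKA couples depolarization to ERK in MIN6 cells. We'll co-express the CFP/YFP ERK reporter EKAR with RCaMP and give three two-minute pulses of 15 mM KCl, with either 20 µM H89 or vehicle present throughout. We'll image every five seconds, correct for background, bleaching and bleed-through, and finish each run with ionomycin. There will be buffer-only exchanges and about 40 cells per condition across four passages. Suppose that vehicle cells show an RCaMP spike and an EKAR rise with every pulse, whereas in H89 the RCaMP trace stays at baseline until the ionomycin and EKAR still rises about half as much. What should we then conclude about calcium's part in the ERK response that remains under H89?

A flat RCaMP trace would tell you that calcium averaged over the cytosol stayed below what the sensor can detect. Calling the remaining ERK response calcium independent requires more, namely that calcium did not rise anywhere that matters to ERK.

Several ordinary explanations are already covered. The ionomycin response would exclude a dead sensor, and imaging every five seconds should catch a bulk rise during a two-minute pulse. Buffer exchanges test for effects of changing solution. Bleaching and bleed-through are corrected, and a flat red signal could hardly generate repeated EKAR rises anyway. Forty cells across four passages should show whether the pattern repeats, though they cannot reveal a signal the reporter misses.

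That blind spot is the real risk. Depolarization with 15 mM KCl is mild, and H89 could reduce channel opening, either through PKA or through its other actions at 20 µM. The channels that still open would produce high calcium concentrations within tens of nanometres of their mouths, where calmodulin can begin signalling to ERK. Those tiny volumes may contribute almost nothing to whole-cell fluorescence. Ionomycin floods the cell, so it says little about sensitivity to either these local signals or a small general rise. Since KCl acts chiefly by opening voltage-gated calcium channels, an ERK response that still follows every pulse makes residual entry quite plausible.

I would write that the remaining response occurs without a detectable rise in bulk cytosolic calcium, and that its calcium dependence is unresolved. I am confident about that limit, and less sure that local entry is the explanation. To decide whether influx is required, add one condition in which H89-treated cells receive the pulses in calcium-free buffer with EGTA, applied briefly to limit store depletion. Loss of the EKAR rise would point to calcium entry that RCaMP missed, while persistence would support independence from influx.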